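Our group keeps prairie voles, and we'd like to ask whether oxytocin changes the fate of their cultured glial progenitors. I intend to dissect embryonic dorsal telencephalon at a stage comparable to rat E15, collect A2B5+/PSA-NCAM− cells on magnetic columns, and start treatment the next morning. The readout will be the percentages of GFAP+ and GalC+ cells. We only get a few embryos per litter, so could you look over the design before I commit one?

Hold off on next-morning treatment until you know what the sort contains. In embryonic rat dorsal telencephalon, the same selection yields mostly neurons, because a subset of them bears A2B5. Such a mixture would distort your percentages, and an effect on neuronal survival could pass for a change in glial fate. That knowledge comes from rats, so regard vole purity as unknown.

1. Stain a small portion of your first fresh sort for βIII-tubulin. Only if neurons are rare should you go directly to treatment.
2. Meanwhile, put the remainder on fibronectin/laminin in DMEM-F12 containing Bottenstein–Sato additives and 10 ng/mL bFGF. Avoid swapping in PDGF-AA, which preserves the rat neurons.
3. Culture for seven days with two passages. In rat preparations, this takes neurons below detection by staining.
4. Stain again, looking for loss of βIII-tubulin and retention of A2B5, nestin and Sox2. Should neurons linger, another passage is the first thing to try.

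Budget the extra week for your first litter, and add oxytocin once the culture shows progenitor markers without neuronal staining.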